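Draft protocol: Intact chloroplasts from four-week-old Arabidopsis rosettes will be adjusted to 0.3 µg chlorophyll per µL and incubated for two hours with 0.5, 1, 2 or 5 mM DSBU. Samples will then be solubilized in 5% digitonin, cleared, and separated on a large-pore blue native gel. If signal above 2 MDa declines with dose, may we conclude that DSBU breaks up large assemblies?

Comments: The treatment being varied comes before extraction and can change how well extraction works. When a material is made more cohesive, less of it may dissolve, so a fading signal need not mean that anything has fallen apart.

Here digitonin recovery drops as DSBU rises, and the 5 mM lane will be practically empty, probably because the thylakoids become locked together. You would blame disassembly for a failure to extract. Changing to dodecyl maltoside recovers little in your size range. Use SDS, with the cross-links keeping the assemblies together:

1. Cross-link with 1 mM DSBU for two hours at room temperature, keeping one sample without it.
2. Add an equal volume of buffered 2% SDS and incubate for 20 minutes.
3. Clear for two minutes at 20,000 × g, and load the equivalent of 20 µg chlorophyll.
4. Run the large-pore gel with 0.1% SDS in the cathode buffer, omitting all Coomassie.
5. Check by mass spectrometry that signal above 2 MDa depends on DSBU.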